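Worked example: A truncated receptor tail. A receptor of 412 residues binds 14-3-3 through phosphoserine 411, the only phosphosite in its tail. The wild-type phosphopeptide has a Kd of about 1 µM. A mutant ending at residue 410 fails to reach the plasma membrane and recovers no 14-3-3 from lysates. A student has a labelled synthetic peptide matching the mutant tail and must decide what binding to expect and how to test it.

Expect no measurable specific binding, in agreement with the cellular results.

Such results can exaggerate an affinity defect when a deletion removes only the residue after the phosphoserine. Phosphorylation and binding can then decline together in cells, while the fully phosphorylated peptide may be just 3 to 25 times weaker than its parent. This mutant, however, ends at residue 410. Serine 411 is gone, so neither the cellular protein nor the synthetic peptide carries the phosphate that anchors the motif. There is no reason to scale the parent's Kd or measure phosphorylation of the mutant.

Proceed with an ordinary confirmation. Titrate about 10 nM labelled peptide with a strongly binding isoform, such as gamma, up to about 100 µM. Include the wild-type phosphopeptide to show that the protein is active, and unphosphorylated wild-type peptide to define background. If the mutant follows that background, report no detectable binding over the tested range. Do not fit a Kd to a flat trace.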